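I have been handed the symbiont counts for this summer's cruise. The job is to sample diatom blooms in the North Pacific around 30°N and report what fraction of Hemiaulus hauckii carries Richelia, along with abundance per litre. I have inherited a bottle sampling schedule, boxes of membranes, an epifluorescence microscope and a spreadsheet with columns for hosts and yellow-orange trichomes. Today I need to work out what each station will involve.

Above all, I must gently crush living cells on glass and look for the symbiont by shape. In these blooms it can be as red as the chloroplasts, and the membrane's optical interference conceals it. I could fill that spreadsheet with zeros for an almost fully colonized population.

That means requesting a gentle net tow at every station and microscope time aboard, since I cannot assume preserved samples will work. Would intact cells do? Only some show their symbionts, so I will count cells across many chains first, then press the coverslip and spread the contents.

With red emission getting through, a trichome bearing a terminal heterocyst makes a positive. A negative requires dispersed contents. I need extra columns for colour, heterocyst number and unreadable cells.

The bottle filters still give me hosts per litre. Multiplying that by positives over hosts scored, then by heterocysts per positive host, gives heterocysts per litre.

My population might behave differently, so I will compare filters, intact cells and crushed cells at the outset and in each new water mass.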